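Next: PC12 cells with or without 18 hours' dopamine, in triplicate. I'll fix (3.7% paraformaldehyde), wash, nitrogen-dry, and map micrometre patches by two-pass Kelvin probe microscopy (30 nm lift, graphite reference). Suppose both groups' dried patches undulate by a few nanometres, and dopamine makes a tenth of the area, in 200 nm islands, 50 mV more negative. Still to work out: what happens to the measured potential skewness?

Kelvin probe microscopy is most straightforward on flat conductors, where the tip sees a constant geometry and a well-defined contact potential. A dried cell could violate the flatness assumption, allowing height to leak into the potential map. Here, however, the relief is only a few nanometres against a 30 nm lift, the second pass retraces it, and the nulling voltage is independent of capacitance to first order. Both groups are also similarly smooth. Topography is therefore unlikely to imitate or conceal 50 mV islands.

The cell is also a dielectric, so the reading is an effective potential arising from charges and dipoles in fixed, dried material. A uniform offset, including one from the graphite reference, cannot alter skewness. More relevant is that the cone and cantilever sense surrounding material and dilute local contrast. Islands 200 nm across are several times wider than the lift and a typical tip radius, so they should remain resolved, though at reduced amplitude.

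For an otherwise uniform surface with a tenth of its area lowered by 50 mV, the mean falls by 5 mV. Nine-tenths of the pixels then lie 5 mV above the mean and one-tenth lie 45 mV below it. The variance is 225 mV² and the third central moment is −9,000 mV³, giving a skewness of about −2.7. Symmetric background variation with an illustrative standard deviation of 10 mV reduces this to about −1.5. If tip averaging also halves the contrast, it becomes roughly −0.6. Neither effect reverses the sign.

The measured skewness should thus become more negative with dopamine, moving from near zero, if the controls are symmetric, to roughly −0.5 to −2 as the islands add a low-potential tail. This assumes that the output is expressed as sample potential, since the opposite bias convention flips the sign.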